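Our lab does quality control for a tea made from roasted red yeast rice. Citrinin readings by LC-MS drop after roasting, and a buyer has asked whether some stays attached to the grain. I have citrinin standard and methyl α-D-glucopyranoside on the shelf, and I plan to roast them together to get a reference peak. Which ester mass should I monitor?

Roasting can lower those readings both by decomposing citrinin and by attaching it to starch, which extraction leaves behind. Your glucoside may consume the standard without supplying any reference peak.

Instead, heat citrinin dried onto starch at 140 °C for an hour, then digest with heat-stable α-amylase at 95 °C for 30 minutes. Monitor positive ions 369.154 and 531.207, representing citrinin plus sugar minus water and CO₂, because the ester itself is scarcely detectable. Compare retention times and fragments with digested tea and blanks, as the evidence is slim and may not carry over to your rice.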